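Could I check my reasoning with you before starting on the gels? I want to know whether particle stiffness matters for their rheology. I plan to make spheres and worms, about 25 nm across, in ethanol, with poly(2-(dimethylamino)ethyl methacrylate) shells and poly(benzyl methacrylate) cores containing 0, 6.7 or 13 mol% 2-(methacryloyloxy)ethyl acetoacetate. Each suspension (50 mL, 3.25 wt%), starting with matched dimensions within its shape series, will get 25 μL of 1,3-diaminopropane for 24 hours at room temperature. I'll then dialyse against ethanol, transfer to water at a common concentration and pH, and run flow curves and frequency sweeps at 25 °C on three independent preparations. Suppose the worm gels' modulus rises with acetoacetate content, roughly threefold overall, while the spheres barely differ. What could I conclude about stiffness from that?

The obvious reading is that crosslinking makes the worms harder to deform, which matters because they form a load-bearing network and dilute spheres don't. Could the diamine change their dimensions instead? Longer worms would also raise the modulus, but that requires fusion or reassembly. The acetoacetate groups are buried in cores kept apart by solvated shells, those cores barely rearrange at room temperature, and the diamine adds only roughly 2% to the polymer mass. It should simply lock in the geometry you have already matched. So your reading holds: a reproducible threefold rise would show that core crosslinking strengthens the worm gels, consistent with stiffness mattering for worms and little for spheres at this concentration.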